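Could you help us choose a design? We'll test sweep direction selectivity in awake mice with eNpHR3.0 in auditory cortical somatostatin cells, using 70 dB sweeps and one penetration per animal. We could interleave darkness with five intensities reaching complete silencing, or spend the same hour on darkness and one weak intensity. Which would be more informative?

The first design mixes an extreme dose among measurements that all need healthy tissue. Beyond its tolerance, a preparation reports injury instead of function. Cultured brain vessel cells, for unexplained reasons, can be lost at cytokine doses meant only to activate them.

Your highest intensity could similarly overshoot, extinguishing sound responses and leaving cortex bursting for good. Every subsequent trial would be affected, probably making somatostatin cells look dispensable. There's no known threshold, and labs report mixed results, so check your own preparation.

Choose the single intensity, and set it by firing. After a baseline without light, increase brief pulses from dim until spontaneous firing first clearly climbs, by 25–100%. That may take just 1–3 mW/mm². Go no higher, and verify after calibration and at the hour's end that dark firing, burstiness and responses are preserved.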